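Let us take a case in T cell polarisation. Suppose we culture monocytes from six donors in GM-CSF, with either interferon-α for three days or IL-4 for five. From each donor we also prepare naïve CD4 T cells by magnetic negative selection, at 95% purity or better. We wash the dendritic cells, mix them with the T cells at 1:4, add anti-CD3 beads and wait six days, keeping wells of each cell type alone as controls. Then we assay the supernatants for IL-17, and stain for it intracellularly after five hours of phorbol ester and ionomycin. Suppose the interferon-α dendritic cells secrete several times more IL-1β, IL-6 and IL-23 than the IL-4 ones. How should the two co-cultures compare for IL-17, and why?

In this system the anti-CD3 beads supply the T cell receptor signal, while the dendritic cells supply costimulation and the cytokines that steer differentiation. In human CD4 T cells, IL-1β and IL-6 promote the Th17 programme, with IL-6 acting through STAT3 to help induce RORγt. IL-23 then sustains and expands the responding cells as they acquire its receptor. Since both cultures receive the same beads and the same donor's T cells, the difference between them should follow what the dendritic cells provide.

We might wonder about the few percent of cells that are not naïve. Memory T cells make IL-17 much more readily than naïve ones, and even a small number could contribute a good share of the signal. To give us a misleading ranking, however, they would have to be more numerous in one co-culture at the outset or respond in the opposite direction. We divide a single T cell preparation between the two conditions, and memory Th17 cells also respond to IL-1β and IL-23 by making more IL-17. They would push the same way, so the comparison stands, although we would not assume that every positive cell began as a naïve one.

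We should therefore find more IL-17 in the supernatants of the interferon-α dendritic cell co-cultures, and a higher percentage of IL-17-positive T cells after phorbol ester and ionomycin. The supernatant tells us what accumulated over six days, while the stain tells us how many cells can make it at the end. We expect these to be a small minority, roughly a few percent at most, and the wells of either cell type alone should give little or none. Absolute amounts will vary among our six donors, so we compare the conditions within each donor. The interferon-α dendritic cells should come out ahead because they supply more of the cytokines that drive and sustain Th17 responses.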